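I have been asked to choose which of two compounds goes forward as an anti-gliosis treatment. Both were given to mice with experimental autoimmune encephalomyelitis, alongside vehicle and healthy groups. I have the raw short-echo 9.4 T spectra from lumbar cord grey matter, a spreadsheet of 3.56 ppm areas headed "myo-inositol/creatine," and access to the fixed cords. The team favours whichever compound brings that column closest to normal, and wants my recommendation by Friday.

The ranking only works if that column tracks glia, so I should first ask what is in it. Its heading follows brain convention. In this part of the cord, glycine seems to be the larger contributor and is the more plausible reason for a rise with disease. A compound could therefore lower the peak by changing amino acid metabolism while leaving gliosis untouched.

I will go back to the raw spectra and fit out to 4.2 ppm with a sequence-matched basis holding both glycine and myo-inositol. I will keep estimates whose Cramér-Rao bounds are about 15% or less, count those per group, and check that creatine holds steady against water. If few myo-inositol values survive, its response to treatment is unknown. I would believe a change in it only if its other resonances moved too.

Even a clean fit cannot pick the winner, and the glycine reading itself rests on limited evidence. I will request astrocyte and microglial staining of the fixed cords today and base my recommendation on that, even if Friday slips.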